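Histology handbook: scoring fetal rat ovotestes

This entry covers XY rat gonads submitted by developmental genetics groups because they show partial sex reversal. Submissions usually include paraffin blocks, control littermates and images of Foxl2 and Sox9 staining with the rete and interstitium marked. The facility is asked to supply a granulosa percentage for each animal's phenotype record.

1. Co-stain Pax8 with Foxl2 and Sox9. In sex-reversing Znrf3 mutant mice, Foxl2-expressing supporting-like cells expand and apparently spread beyond the rete, so anatomical exclusions still overcount granulosa cells. Rats may behave similarly.
2. Threshold Pax8 from negative-control background, because Foxl2-rich supporting-like cells express it weakly.
3. Report Foxl2-positive, Sox9-negative cells per hundred gonadal somatic cells, both including and excluding Pax8-positive cells, to show the ambiguity.
4. Mark the record provisional until single-cell RNA sequencing confirms it, because the scheme is unvalidated and no known marker separates these types cleanly.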